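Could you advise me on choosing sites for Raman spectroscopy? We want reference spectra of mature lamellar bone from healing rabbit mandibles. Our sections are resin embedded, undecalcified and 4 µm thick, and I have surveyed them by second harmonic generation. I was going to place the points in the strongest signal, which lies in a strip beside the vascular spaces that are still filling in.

That strip probably is deep osteoid, so it would make a poor reference. In thin undecalcified sections, expect this unmineralized layer to be brighter than mature bone, although it has far fewer fibrils. Mineral may dim the bone's signal, but the evidence is thin. Check by mapping calcium and phosphorus by X-ray fluorescence on the section you surveyed, because even the next section will differ too much. Overlay the images by matching osteocyte lacunae. Then place your points well inside the calcium plateau, even if the tissue there looks dull.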